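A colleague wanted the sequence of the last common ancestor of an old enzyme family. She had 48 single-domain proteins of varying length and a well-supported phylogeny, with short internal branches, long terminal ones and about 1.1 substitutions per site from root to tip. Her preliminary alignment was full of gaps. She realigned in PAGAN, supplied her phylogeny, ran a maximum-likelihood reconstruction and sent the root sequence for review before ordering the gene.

The order should wait. In divergent, gap-rich families with star-like trees, even the correct guide tree can worsen PAGAN's reconstruction near the root while improving most other nodes. Clustal Omega behaves similarly, and the reason is unknown.

She should realign with MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover the deepest ancestors better than phylogeny-aware programs do. Her second alignment should come from PRANK, given her phylogeny, because PRANK benefits from it at every depth. If PAGAN must stay, it should build its own guide tree.

Each untrimmed alignment then goes into marginal reconstruction with likelihood-based indel inference, always on her trusted phylogeny. Positions where the roots disagree count as uncertain. A root much longer than the modern enzymes is suspect. Splitting homologous residues into separate columns probably creates spurious ancestral residues, and it seems more harmful than merging unrelated ones.

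This advice rests on limited simulations. She can check it by simulating sequences on her own tree and seeing which pipeline best recovers the known root.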